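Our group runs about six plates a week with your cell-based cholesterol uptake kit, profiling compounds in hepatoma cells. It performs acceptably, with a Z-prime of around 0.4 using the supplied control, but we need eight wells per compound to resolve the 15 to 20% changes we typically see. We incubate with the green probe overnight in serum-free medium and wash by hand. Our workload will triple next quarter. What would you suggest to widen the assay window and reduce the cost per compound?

I would tackle washing for the noise and probe delivery for the window. Uneven cell loss and residual probe are the likeliest sources of noise, and halving the standard deviation would let two or three wells do the work of eight, covering your increased workload.

If the green probe is NBD-cholesterol, much of it may enter without receptors, masking effects however many wells you run. This varies between labs and cells, so test a few compounds against HDL carrying radiolabelled or 21-methylpyrenyl-cholesterol, with the SR-BI inhibitor BLT-1 as a control. Switch if the effects are clearly larger.

1. Use collagen-coated, black, clear-bottom plates and a gentle plate washer, or a multichannel pipette at a fixed height. Aim for about 80% confluence at reading.
2. Normalise to Hoechst staining (on a parallel plate if using pyrene), which also flags toxic compounds. Read several points per well from the bottom, in phenol red-free buffer.
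3. Compare 2, 4 and 6 hours with overnight labelling, using full, half and quarter probe concentrations. Overnight uptake may approach a plateau and hide rate differences. Keep compound pretreatment constant.
4. Rest newly seeded plates at room temperature for 30 minutes to reduce edge effects, and match DMSO throughout.

Run the optimisation over two plates, including cell-free blanks and a compound giving your typical 15 to 20% change. Choose the conditions that resolve that compound best, since the supplied control may act differently.

Then screen in triplicate and reserve dose responses for hits, checking those for autofluorescence. With automated dispensing, 384-well plates cut reagent use per well about three- to fourfold, and buying the probe separately may save more. If variability persists, switch to per-cell imaging or plate-based flow cytometry.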